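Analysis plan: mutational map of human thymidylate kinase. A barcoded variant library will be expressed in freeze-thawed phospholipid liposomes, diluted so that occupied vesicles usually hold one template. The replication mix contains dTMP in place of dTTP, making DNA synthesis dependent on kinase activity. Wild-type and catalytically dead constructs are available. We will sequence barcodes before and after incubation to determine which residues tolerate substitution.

Ordinarily, barcode gain would be scored as activity, but nucleotides can escape despite their charge and replicate dead variants in neighboring vesicles. Single occupancy cannot prevent this. We will therefore start with 30 mol% cholesterol to reduce permeability. Before sequencing, wild-type and dead constructs will be encapsulated separately, then incubated alone and mixed 1:1 after the final thaw, with external DNase. Greater dead-template amplification in the mixture, measured by specific qPCR, will indicate cross-feeding. Because protection is partial and the optimum unknown, replicates with and without cholesterol will determine our membrane.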